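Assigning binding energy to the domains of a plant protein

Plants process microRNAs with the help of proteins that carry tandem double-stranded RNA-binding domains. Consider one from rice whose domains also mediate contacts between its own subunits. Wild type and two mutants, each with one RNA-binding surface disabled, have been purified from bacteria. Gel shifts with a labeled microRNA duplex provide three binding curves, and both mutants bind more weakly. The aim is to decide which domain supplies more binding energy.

Ranking the domains directly from these curves assumes that every complex contains the same number of proteins. Yet disabling one domain of a self-associating protein can enlarge its RNA complex even as binding weakens, apparently through multimerization. That complex may still form a single band, so establish its composition first.

Begin by titrating all variants side by side against trace RNA, from subnanomolar to micromolar protein. Include low and high wild-type concentrations to mark each normal complex. A slower band from a mutant of unchanged mass is a warning, although charge and shape also affect mobility.

The most important step is gel filtration of each complex at three or more protein concentrations spanning its binding transition. Locate the protein by immunoblotting fractions. A stationary peak suggests a defined complex, whereas increasing apparent mass suggests multimerization. One concentration cannot distinguish these behaviors.

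Run the duplex alone, because rodlike RNA can elute like a heavier protein, and run protein alone to learn whether assembly requires RNA. Treat subunit counts as approximate, and use light scattering if they remain ambiguous.

Next, add increasing unlabeled duplex to preformed complexes. Conversion to a faster complex suggests that extra protein is moving onto the added RNA. Direct release of probe fits either a 1:1 complex or a stable oligomer.

Only for matching stoichiometries should you calculate a domain's contribution as ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], where R is the gas constant and T is absolute temperature. Otherwise, report apparent Kd values with sizes. Multimers could strengthen apparent binding through avidity or weaken it by sequestering protein, so even the direction of the error is unknown. Cross-check with isolated domains or deletions verified to be monomeric.

Evidence for this behavior comes from tagged recombinant proteins in vitro, and related proteins can differ. Test each rice construct in your own binding buffer.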